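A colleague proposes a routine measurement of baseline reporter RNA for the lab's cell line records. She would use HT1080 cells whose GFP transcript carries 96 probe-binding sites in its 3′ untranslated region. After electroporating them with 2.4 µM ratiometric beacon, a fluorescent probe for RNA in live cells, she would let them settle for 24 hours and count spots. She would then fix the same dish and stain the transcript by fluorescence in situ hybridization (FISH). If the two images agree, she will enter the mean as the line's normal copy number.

The proposal needs revising, because agreement between those images cannot establish a normal copy number. In HT1080 cells carrying this reporter, electroporated beacon at 1.6–4.8 µM raises both the mRNA and its protein at 24 hours, and the rise grows with dose. Her 2.4 µM falls within that range. FISH on the same dish would count the additional transcripts too, so it can tell her how well the beacon detects RNA but not whether the amount has changed. That takes a comparison with cells electroporated without probe.

For this line, the remedy is already established. A concentration of 0.4–0.8 µM in the electroporation mixture leaves expression without noticeable change and finds transcripts as well as higher ones do. Going lower loses spots.

She should also give up the day of settling. At 0.8 µM, beacons miss roughly a quarter of FISH spots at 5 hours and more than half by the next day.

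The plan is approved with 0.8 µM beacon and all counting done between 30 minutes and 5 hours after loading.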